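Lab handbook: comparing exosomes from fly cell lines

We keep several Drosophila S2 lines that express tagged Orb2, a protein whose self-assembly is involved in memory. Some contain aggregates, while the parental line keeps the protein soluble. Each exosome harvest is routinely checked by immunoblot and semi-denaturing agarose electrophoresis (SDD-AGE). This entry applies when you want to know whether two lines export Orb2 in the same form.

1. Match intact exosomes for Orb2 in PBS, because Tris consumes cross-linker.
2. Before adding any detergent, cross-link with 0.005% fresh glutaraldehyde for 15 minutes at 37°C. This preserves small oligomers that SDD-AGE breaks apart or barely resolves.
3. Treat parental exosomes and lysate identically. Soluble cargo can smear in exosomes even when the lysate stays monomeric, so smearing alone cannot establish aggregation.
4. Quench with Tris, run SDS-PAGE, and blot to compare monomer, oligomers, and larger material.
5. Confirm the dose by titration, since it was set for another protein. Parental lysate must remain monomeric.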